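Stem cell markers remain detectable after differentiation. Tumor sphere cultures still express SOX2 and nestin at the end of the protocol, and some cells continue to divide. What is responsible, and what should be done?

Most likely the differentiation is simply incomplete. Assuming these are glioma spheres, that is common, because many tumor cells acquire lineage markers without permanently leaving the cell cycle. Rule out the culture conditions before blaming the biology, though.

The first suspect is continued growth factor signaling, from EGF and FGF2 carryover or from intact spheres and crowded patches. Dissociate to single cells, wash twice, and plate on laminin at about 10,000 to 20,000 cells per cm² without either factor.

Next, the stimulus may be too weak or brief. Compare withdrawal alone with BMP4 at 10 to 50 ng/mL and with 5 to 10% serum, feeding every two to three days. Sample at days 0, 7 and 14, extending to 21 if markers are still falling.

Finally, the line may contain resistant cells that overgrow the rest. Try an earlier passage, and include a line known to respond. If that control also fails, suspect the reagents or protocol.

The quickest way to distinguish these is to costain for SOX2 and GFAP after a 24 hour EdU pulse, with undifferentiated and secondary-only controls. Dividing SOX2-positive cells confined to clumps suggest a plating problem, while a uniform partial decline suggests more time or stimulus is needed. Bright, dividing cells scattered among arrested neighbors suggest resistance. Give EdU the most weight, since astrocytic cells can retain both SOX2 and nestin.

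To see whether any arrest is durable, return washed cells to EGF and FGF2 in a limiting dilution sphere assay and score at two weeks. If sphere-forming frequency falls substantially, residual staining matters much less. If it stays high despite optimized conditions, report the response as partial or reversible, and use another line if you need stable differentiation. If yours is an H3K27M line, also keep a flask in 10% serum for four to five weeks, retaining floating cells at feeds, because stem-like spheres can regrow after the initial flattening and die-off. Analyze any spheres separately from the adherent cells.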